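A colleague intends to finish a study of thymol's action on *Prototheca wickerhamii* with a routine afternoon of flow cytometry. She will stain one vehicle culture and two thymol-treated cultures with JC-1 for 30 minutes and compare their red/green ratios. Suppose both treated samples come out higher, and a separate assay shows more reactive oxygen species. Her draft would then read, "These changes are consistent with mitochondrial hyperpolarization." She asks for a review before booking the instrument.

The design needs a CCCP tube, and without it even that cautious sentence says too much. CCCP should dissipate mitochondrial potential, yet in this species it can markedly raise the JC-1 ratio. The evidence comes from one strain and protocol, and the cause is unknown, so her cells could respond either way. The oxidative signal would suggest injury without validating the dye or giving a direction.

She should first stain cells after vehicle or 5, 20 and 50 µM CCCP, include dye-free samples, and examine each channel separately. If the ratio fails to drop, she should test the reagents on cells known to respond normally. Vehicle and CCCP then belong in every thymol run.

She may read the ratio conventionally if CCCP clearly lowers it in that run, the treated cells are intact, and thymol contributes no fluorescence. Reversing the scale after a failed control is unjustified, since the dye may not be measuring potential. With a rising, flat or missing control, she should state that fact and write, "Thymol increased the red/green ratio, indicating at most a possible mitochondrial perturbation of unknown direction."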